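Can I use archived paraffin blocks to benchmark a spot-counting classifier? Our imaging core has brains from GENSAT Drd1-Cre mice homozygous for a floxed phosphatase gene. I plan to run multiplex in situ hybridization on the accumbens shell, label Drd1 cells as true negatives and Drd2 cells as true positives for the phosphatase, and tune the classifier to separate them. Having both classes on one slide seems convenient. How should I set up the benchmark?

Build it from Cre-negative and germline-null blocks, because both of your proposed labels need checking. With that driver, most shell D2 neurons can lose the floxed mRNA too. You could end up training the classifier to call background real expression. Meanwhile, a probe nominally against deleted exons can put a dot in something like a fifth of null cells.

Choose blocks matched for fixation and storage, and stain all three genotypes together with both cell markers. Ask the supplier exactly where the probe binds. If it reaches retained exons, it may be seeing truncated RNA, which you can test by RT-PCR across the deletion, preferably in frozen tissue.

Tune intensity and dot cutoffs on the Cre-negative and null images only. Freeze those settings and score the conditionals blind. Within each neuron type, subtract the null positive fraction from both the conditional and Cre-negative fractions, then divide the first difference by the second.

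Your labels are defensible only if D1 comes out near zero and D2 near one. They might, as the warning comes from just one floxed gene.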